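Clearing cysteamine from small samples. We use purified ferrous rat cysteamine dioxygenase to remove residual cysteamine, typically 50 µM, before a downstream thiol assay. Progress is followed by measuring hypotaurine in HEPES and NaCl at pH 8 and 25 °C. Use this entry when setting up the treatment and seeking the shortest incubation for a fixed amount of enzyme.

Test 55% glycerol by volume, because plain buffer may waste most of the available activity.

1. Compare gently aerated reactions containing 0, 40 and 55%. The mouse enzyme gains about sevenfold at 55% with dilute cysteamine, apparently through bidentate substrate binding, but little at low percentages.
2. Exclude sucrose, PEG-200 and bovine serum albumin, because they inhibit mouse enzyme.
3. Measure initial hypotaurine formation against matching standards and blanks, since the scant evidence does not cover rat enzyme.
4. Standardize on the fastest mixture your downstream assay tolerates, counting stock glycerol, so incubation times remain reliable.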